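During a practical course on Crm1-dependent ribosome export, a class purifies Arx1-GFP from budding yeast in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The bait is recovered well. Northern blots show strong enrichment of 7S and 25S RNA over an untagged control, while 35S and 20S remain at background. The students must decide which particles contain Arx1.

**When would a missing 35S signal cast doubt on this buffer?**

It would do so in a pulldown of the exportin Crm1. Under these conditions Crm1 can come down without any pre-ribosomes, including its known cargoes. The remedy in that case is a phosphate/NaCl buffer containing EDTA, fluoride, vanadate and 0.2% NP-40.

**Does that concern apply to the class's experiment?**

It does not. Their bait is Arx1, a pre-60S factor that binds the particle directly and does not rely on Crm1 to stay there. The enriched 7S and 25S also show that its association survived the washes. The standard buffer is appropriate, and its magnesium helps preserve the particles, so there is no reason to repeat the purification in another formulation.

**How should the students read the blots?**

They should proceed normally, dividing each bound signal by its input and comparing that recovery with the untagged control. The pattern places Arx1 on pre-60S particles, with no detectable association with 35S-containing early particles or 20S-containing pre-40S particles.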